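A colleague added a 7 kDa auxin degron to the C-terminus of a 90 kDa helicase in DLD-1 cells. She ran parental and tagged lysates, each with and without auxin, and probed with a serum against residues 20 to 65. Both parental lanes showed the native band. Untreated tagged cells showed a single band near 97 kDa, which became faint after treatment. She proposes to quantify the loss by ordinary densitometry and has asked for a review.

A missing band can mislead when a tag is attached to the very end an antibody was raised against. Even a polyclonal against a whole short C-terminal tail can then fail to bind the denatured fusion, making undegraded protein appear absent. Here, however, the serum recognises a stretch near the N-terminus, hundreds of residues from the junction. The 97 kDa band in untreated tagged cells also shows directly that it detects the fusion. Her reading is sound, and she needs no additional antibody.

She should proceed with densitometry as proposed. Using an exposure in the linear range, she should subtract background and divide each fusion signal by its lane's loading measurement. Depletion is then 1 − (normalised signal with auxin / normalised signal without auxin), with both values taken from the tagged line. A dilution series of untreated tagged lysate will establish linearity and the detection limit. If the faint band lies below the measurable range, she should report depletion as a lower bound. She can describe these cells as depleted of the helicase.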